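In at least one captive population of adult male African green monkeys, the uninfected colon stains as heavily for lipopolysaccharide (LPS) and the neutrophil marker myeloperoxidase (MPO) as that of some rhesus macaques with chronic SIV infection. Uninfected rhesus reportedly have less of both. Yet the green monkeys have largely continuous epithelium and almost no microbial staining in axillary lymph nodes, whereas infected rhesus can have extensive breaks and heavily stained nodes. High colonic LPS and MPO are usually read as barrier damage, so borrowing a rhesus threshold risks labelling healthy animals as diseased.

The LPS lies mainly in the lamina propria, beneath the epithelium. The likely explanation for the nearly clean nodes is that it is retained in an otherwise sound gut wall, although steady leakage cleared by the mesenteric nodes and liver remains possible. Either way, do not rank species by these two stains alone. By default, use the following workable approach, which assesses structure and spread rather than permeability.

1. Compare LPS and MPO in the colonic lamina propria with uninfected animals of the same species, averaging percent positive area over 9–12 random fields at 200× per animal. This cannot reveal a leak already present at baseline.
2. Stain for claudin-3 and trace the length lacking staining as a percentage of total epithelial length in 3–4 stitched composites at 100× per animal.
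3. Stain both colon and an axillary node for LPS-core and E. coli. At both sites, E. coli staining is sparse in green monkeys and abundant in chronically infected rhesus, although the difference is better established in nodes. A clean node alone does not establish a sound barrier, since node LPS is high in only some infected rhesus.
4. If you need a shared threshold, first stain archived uninfected colon from each species alongside known damaged colon for LPS and MPO. Use one batch, negative controls, identical imaging and blinded scoring. If uninfected baselines are similarly low and well below damaged tissue, a shared threshold may work. If they differ or overlap damaged tissue, keep separate baselines.

In green monkeys, colonic LPS stays high through roughly two months of SIV infection without a detectable rise in epithelial damage or node LPS, and MPO rises only briefly in the first week. The overlap with infected rhesus is unproven for other gut segments, populations and natural SIV hosts, so establish your own baseline there. Judge barrier damage by weighing change from that baseline, epithelial breaks and spread beyond the gut together, without requiring all three.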